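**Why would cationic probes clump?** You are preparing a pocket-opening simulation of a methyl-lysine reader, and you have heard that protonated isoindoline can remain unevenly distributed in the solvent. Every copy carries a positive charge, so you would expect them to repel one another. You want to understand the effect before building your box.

**Cause:** Isoindoline cations layered around a protein at about 1 M in GAFF2/TIP3P do mix unevenly. Ring π-stacking probably outweighs their repulsion, though slow dispersal of the layer is also possible.

**Check:** Run randomly scattered probes and counterions in water for about 20 ns at your working concentration, and track cluster sizes.

**Action:** If clusters persist, first try an uncharged ring-centre dummy that repels only other dummies (Rmin = 12 Å, ε = 0.0001 kcal/mol), judging it against an otherwise identical run. If none persist, keep the probe, start it dispersed around the protein and check again.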